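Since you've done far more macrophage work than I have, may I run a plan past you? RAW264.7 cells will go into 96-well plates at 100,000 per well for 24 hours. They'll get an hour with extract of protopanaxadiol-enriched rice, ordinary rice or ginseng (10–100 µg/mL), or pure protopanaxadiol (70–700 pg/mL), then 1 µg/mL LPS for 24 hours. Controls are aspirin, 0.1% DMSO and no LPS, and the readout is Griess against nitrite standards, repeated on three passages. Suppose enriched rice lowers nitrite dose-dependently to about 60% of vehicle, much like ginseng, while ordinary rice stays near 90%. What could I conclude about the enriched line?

I picture a macrophage settling into its well and becoming crowded by the next day. It meets extract for an hour, then LPS. Over the next several hours it makes nitric oxide synthase and slows its division, and nitrite accumulates overnight as the medium acidifies. It may be stressed by the end, but much of the signal has already been deposited, and its neighbours in vehicle and ordinary rice wells have faced the same conditions.

Could it be dying instead of responding less? To explain 60% against 90%, enriched rice would have to remove roughly a third of the producing cells early on, or more if they died late. Protopanaxadiol at 700 pg/mL is about 1.5 nM, thousands of times below its usual toxic range. If that brackets the extract's content, killing by this compound is implausible, and ordinary rice shows that the shared grain material and solvent cost little at these doses. Some other toxic constituent is possible but less likely. I'd confirm with a viability stain on the cells left after taking the supernatant, expecting them to be comparable.

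Then I ask what the cell is actually responding to. It meets a whole extract, and the two rice lines may differ in more than protopanaxadiol. That matters for attribution, though it leaves the comparison between extracts intact. Your pure compound arm addresses it: similar suppression at a matched dose would support protopanaxadiol as the cause, while a flat response would point to other constituents or a combined effect.

I'd conclude that the enriched line's extract suppresses LPS-induced nitrite accumulation more than ordinary rice does, by about 40% against 10%, and about as much as this ginseng extract at the tested doses. The likeliest reading is reduced nitric oxide output from living macrophages, consistent with anti-inflammatory activity in this cell model. The mechanism and any benefit from eating the rice remain separate questions.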